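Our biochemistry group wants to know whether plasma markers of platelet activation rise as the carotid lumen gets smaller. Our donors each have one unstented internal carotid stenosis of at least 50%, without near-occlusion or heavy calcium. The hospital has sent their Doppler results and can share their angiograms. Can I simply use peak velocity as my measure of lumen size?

Ask for total angiographic lesion length too. Above roughly 7 mm, longer plaques give faster jets at a given lumen size, so a marker that tracks plaque length could appear to track tightness. Use the relation velocity = 0.31 × length/area + 2.02, in m/s, mm and mm², and solve for area. Flag donors near or below 2.02 m/s, where that calculation fails. Then examine your markers against both estimated area and length. Support for this relation varies among labs, so first test it on donors who have independently measured areas.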